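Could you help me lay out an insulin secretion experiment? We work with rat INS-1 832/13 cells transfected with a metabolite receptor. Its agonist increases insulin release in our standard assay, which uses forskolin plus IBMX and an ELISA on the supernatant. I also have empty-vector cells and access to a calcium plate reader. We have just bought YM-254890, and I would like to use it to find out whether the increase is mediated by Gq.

Each insulin value arises from the cells' response to the background stimulus, the receptor's contribution, and whatever the inhibitor does to either. A fall with YM-254890 is therefore hard to assign to the receptor unless the background holds steady. In GLUTag cells it does not: YM suppresses forskolin/IBMX-driven GLP-1 release even at 100 nM, while sparing release driven by the phorbol ester PMA. That knowledge comes from one line and one inhibitor, so your most important job is to find a stimulus that YM spares in INS-1 cells.

1. Set the dose on the calcium reader. Begin near 100 nM YM, given 15–30 minutes ahead, and take the lowest concentration that almost fully blocks the agonist signal. Calcium responses to 15 mM KCl should survive.

2. Before adding agonist to any secretion assay, test 300 nM PMA, 50 mM KCl and your forskolin/IBMX mixture, each with and without YM, at a fixed glucose concentration. Choose a stimulus whose response is strong and undiminished. PMA is the leading candidate.

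3. Make sure the agonist still increases insulin release on that background, and try the other spared stimulus, if there is one, should it fail. If only a suppressed stimulus reveals the effect, you will need genetic confirmation, because normalizing cannot fully undo heavy suppression.

4. Run unstimulated, stimulated and stimulated-plus-agonist wells under vehicle and YM, in receptor and empty-vector cells. Recheck the raw stimulated values first.

5. Express the boost within each pretreatment as 100 × (insulin with stimulus and agonist / insulin with stimulus alone − 1). A consistently smaller boost under YM across independent runs implicates Gq. An equal boost despite calcium blockade points elsewhere.

6. Examine Gi/o alongside, using 100 ng/mL pertussis toxin overnight. Verify in your line that the toxin spares the stimulus and relieves inhibition by 1 µM somatostatin.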